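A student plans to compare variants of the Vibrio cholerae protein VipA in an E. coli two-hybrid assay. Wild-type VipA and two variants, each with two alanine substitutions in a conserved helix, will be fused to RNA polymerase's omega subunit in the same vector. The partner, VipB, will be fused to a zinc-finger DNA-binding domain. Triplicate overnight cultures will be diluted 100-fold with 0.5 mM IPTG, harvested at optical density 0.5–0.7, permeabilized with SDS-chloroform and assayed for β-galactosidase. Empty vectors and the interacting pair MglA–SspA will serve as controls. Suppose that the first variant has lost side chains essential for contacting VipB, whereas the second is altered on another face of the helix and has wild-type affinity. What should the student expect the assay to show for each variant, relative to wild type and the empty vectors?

Your readout depends on VipB, held near the promoter by the zinc finger, recruiting RNA polymerase through VipA–omega. Stronger binding gives more lacZ transcription, provided that both fusions are present in adequate amounts.

That makes protein abundance the main thing to consider, since a substitution that destabilized the fusion could lower the signal without affecting the contact. For the first variant, this would not alter the prediction, because it has already lost the side chains needed for binding. For the second, abundance would have to fall substantially, probably severalfold, to make it resemble a nonbinder. That seems unlikely here. Alanine is well tolerated in helices, the vector and induction are identical, and retained wild-type affinity argues against serious misfolding. A modest change in level might shift the signal somewhat, but should not reverse the classification.

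You might also wonder whether E. coli could support this interaction without the rest of the secretion apparatus, or whether the fusions would obstruct it. VipA and VipB bind directly, so other Vibrio components should not be needed. Obstruction would affect wild type too, and would show up as a weak wild-type signal alongside a strong MglA–SspA signal. Nothing in your design particularly suggests it.

You should expect wild-type VipA with VipB to give β-galactosidase activity well above the empty vectors, as should MglA–SspA. The first variant should fall to or near the empty-vector level, which will be low but not zero because the promoter has basal activity. The second should be approximately equal to wild type. The plan is sound as it stands, and an anti-omega blot would be a useful supporting check when you come to attribute the first variant's low signal to lost binding.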